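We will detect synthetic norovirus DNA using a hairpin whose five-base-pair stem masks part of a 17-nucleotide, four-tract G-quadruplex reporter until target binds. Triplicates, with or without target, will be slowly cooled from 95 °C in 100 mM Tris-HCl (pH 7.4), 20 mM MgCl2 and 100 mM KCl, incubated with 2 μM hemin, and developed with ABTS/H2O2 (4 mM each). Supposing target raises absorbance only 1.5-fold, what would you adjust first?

Let's draw the two folds competing for the same guanines when no target is present. On one side we have five base pairs closing a loop long enough to recognise the target, worth roughly 2 to 4 kcal/mol even with magnesium helping. On the other we have a compact four-tract quadruplex, which in 100 mM potassium could be worth roughly 4 to 7 kcal/mol. For a dark blank, we need the hairpin to win by about 2 kcal/mol, yet it probably loses or at best ties. Slow cooling gives the quadruplex ample time to form, and hemin then stabilises it further by binding.

Now we compare that with the result. If about two-thirds of the probe is already active without target, even perfect switching gives only 1.5-fold. That much leakage is quite plausible here, and adding target or developing for longer would not fix it.

Could free hemin be supplying the background instead? It does oxidise ABTS, but much more slowly than the quadruplex complex. It would dominate only if we had very little probe relative to the 2 μM hemin, which a DNA-free well will reveal. Poor target binding is also less likely, since a long complementary duplex should readily beat a five-base-pair stem during annealing.

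So we should adjust the potassium first, because the likeliest problem is a bright blank from prematurely folded reporter. We can replace the KCl with 100 mM NH4Cl, which stabilises the quadruplex less while supporting good peroxidase activity, and run 0, 1, 5 and 20 mM KCl alongside, annealing each afresh. Comparing initial rates after subtracting the hemin-only well, we expect the no-target signal to fall much more than the target signal. If it stays high, we next lengthen the stem by two or three base pairs.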